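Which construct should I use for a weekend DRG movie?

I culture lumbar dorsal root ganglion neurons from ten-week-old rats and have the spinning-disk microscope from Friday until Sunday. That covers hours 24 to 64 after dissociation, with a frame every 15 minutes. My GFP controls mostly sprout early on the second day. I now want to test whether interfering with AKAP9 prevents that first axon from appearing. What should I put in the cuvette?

Most people pick the AKAP9 fragment that displaces the Golgi pool, but it compromises survival over a movie this long, so sick cells inflate your failure count. It suits only short assays around 24–36 hours.

Add a BFP-marked CRISPR construct against AKAP9 to your membrane GFP, at 0.5–1 µg each, and run a non-targeting guide in parallel. Delivered before plating, knockout acts quickly enough to prevent initiation through hour 64. Verify reduced AKAP9 staining at hour 48, then score living, BFP-positive neurons that began without axons, checking that both groups survive equally well.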